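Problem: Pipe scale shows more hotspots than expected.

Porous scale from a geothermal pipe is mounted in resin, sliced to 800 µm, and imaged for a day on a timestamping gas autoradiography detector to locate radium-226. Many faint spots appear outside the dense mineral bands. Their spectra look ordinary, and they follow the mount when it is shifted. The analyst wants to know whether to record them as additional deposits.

Check their timing first. Above about 100 µm thickness, surface air pockets can generate nonradioactive spots that travel with the mount and have plausible spectra. For every spot, plot the fraction of its counts in each of 25 equal time bins, including the earliest. Radium deposits hold steady within counting noise. Air pockets typically strengthen for 4–10 hours and then plateau, whereas dust and electronic discharges weaken. Record only steady spots as deposits, leaving those with few counts unresolved. If necessary, polish below 100 µm and remeasure, although this also removes real material.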